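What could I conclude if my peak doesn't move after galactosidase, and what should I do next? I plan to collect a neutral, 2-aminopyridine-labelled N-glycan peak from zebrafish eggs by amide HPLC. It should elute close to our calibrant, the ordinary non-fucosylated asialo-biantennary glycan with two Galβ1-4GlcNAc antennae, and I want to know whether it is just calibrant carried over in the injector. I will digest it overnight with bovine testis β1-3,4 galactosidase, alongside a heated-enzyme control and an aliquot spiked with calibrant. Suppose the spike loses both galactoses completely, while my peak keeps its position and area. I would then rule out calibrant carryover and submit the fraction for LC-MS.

The detector records aminopyridine fluorescence at a retention time, which on an amide column largely reflects size and polarity. An unmoved peak means that the enzyme removed nothing detectable. Getting from there to "not calibrant" requires that calibrant in that tube would have been digested, and that digestion would have been visible.

Could the enzyme be inactive, or inhibited by something in the fraction? The spike sits in an aliquot of the same material and loses both galactoses, which excludes both explanations and shows that the column resolves the product. Could a trace of calibrant escape where the spike did not? They would be the same molecule, and enzyme that exhausts the added substrate overnight should exhaust a trace too.

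What about timing, given that the injector comes after the digest? Fresh carryover would never meet the enzyme. However, if the peak you originally collected was carryover, that calibrant is now in the tube. It would survive in the heated control and be converted in the active digest, reducing the original area and producing an earlier peak. To mimic your result, fresh contamination would have to replace the lost area closely while the product went unseen. That is implausible with a measurable peak, and the unchanged area also argues against a substantial calibrant share in a mixture.

Does resistance tell you what the glycan is? It says little, and in particular it does not establish that galactose is absent. Galactose can be capped by another residue or protected by a neighbouring fucose, as in Lewis x, and an oligomannose glycan would also resist. Your proposed conclusion depends on none of these distinctions. Further digests would consume sample on guesses that a mass and fragmentation pattern will narrow much faster.

On the result you describe, you can reasonably rule out calibrant carryover as the source of the peak and describe it as a distinct species resistant to this galactosidase under these conditions. Submit the fraction for LC-MS as planned.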